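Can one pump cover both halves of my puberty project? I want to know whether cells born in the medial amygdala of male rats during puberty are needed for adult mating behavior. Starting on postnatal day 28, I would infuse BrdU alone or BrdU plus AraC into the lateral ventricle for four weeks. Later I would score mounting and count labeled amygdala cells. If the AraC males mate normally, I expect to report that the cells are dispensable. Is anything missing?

**Best answer:** That design could give you normal mating with the new cells still in place. Ventricular BrdU labels plenty of cells beside the ventricles but few or none laterally, even over four pubertal weeks. Ventricular AraC leaves medial amygdala counts about unchanged, though a modest effect is possible. The likely reason is that effective drug levels occur only near the ventricles.

Your most important change is to demonstrate knockdown in the amygdala itself.

1. Take BrdU out of the pump and inject it intraperitoneally, once daily throughout treatment, in every group. This route is workable for the medial amygdala. General practice is 50–200 mg/kg. Choose the lowest dose that gives reliable counts without impairing growth, and treat those counts as relative.
2. Before committing the behavioral cohort, prepare a few AraC rats and a few vehicle rats. Use the same starting age, AraC dose and four-week duration that you intend for the main experiment.
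3. Count labeled cells in the medial amygdala and in a periventricular region. The latter is your positive control, showing whether the infusion worked at all.
4. For each region separately, calculate knockdown as 1 − (mean AraC count ÷ mean vehicle count). A value near zero means that cell addition was about unchanged.
5. Go ahead if the amygdala count falls. If neither count falls, examine the pump, the dose and the sample size. If only the periventricular count falls, which is what you should expect, this regimen cannot test your hypothesis.

In that last case, local infusion into the amygdala is the first thing to try, and it too must be shown to lower the count there. Hold the mating tests until you have a regimen that does.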